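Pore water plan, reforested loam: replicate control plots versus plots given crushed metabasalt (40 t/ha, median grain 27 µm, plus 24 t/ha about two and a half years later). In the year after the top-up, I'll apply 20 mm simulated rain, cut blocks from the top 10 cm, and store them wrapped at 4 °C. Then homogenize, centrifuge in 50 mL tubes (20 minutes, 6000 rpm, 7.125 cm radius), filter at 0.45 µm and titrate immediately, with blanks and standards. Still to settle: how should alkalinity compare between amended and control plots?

The spin works out to about 2,900 g, with undissolved rock still in the soil. Could extraction itself grind grains and release alkalinity? Pressure at the tube bottom is roughly a few megapascals, far below the crushing strength of metabasalt, and the grains pack with little sliding. They have already been milled, and twenty minutes of contact is negligible against months to years of field weathering. Any contribution should be too small to affect the comparison, so the extraction stays as planned.

Expect higher alkalinity in amended plots, because dissolving calcium and magnesium minerals consume acidity and generate bicarbonate. The size of the increase will depend on soil acidity and drainage. Compare treatments using plots as replicates.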